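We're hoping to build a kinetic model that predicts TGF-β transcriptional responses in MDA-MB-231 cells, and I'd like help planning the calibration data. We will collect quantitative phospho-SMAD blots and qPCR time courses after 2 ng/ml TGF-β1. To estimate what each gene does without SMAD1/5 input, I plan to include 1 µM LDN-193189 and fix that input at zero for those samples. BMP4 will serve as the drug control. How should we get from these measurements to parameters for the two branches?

The natural first move is the one you describe: see the BMP4 band disappear, then enter zero for every sample containing the drug. In MDA-MB-231 cells that zero would be wrong. LDN-193189 at 1 µM blocks SMAD1/5 phosphorylation from BMP4, but a portion of the TGF-β-induced phosphorylation remains. Your fit would credit any transcription driven by that portion to the other branch, and it could match the data well while understating the role of SMAD1/5.

Here is how I would obtain the parameters.

1. Make your SMAD1/5-off condition 1 µM LDN-193189 plus 0.25 µM SB-431542. This matters more than any fitting choice. With your cells and ligand dose, it removes detectable TGF-β-induced phospho-SMAD1/5 while largely sparing phospho-SMAD2.

2. Run vehicle, LDN-193189 alone and the combination, each with and without TGF-β1, so that every induction has a matching baseline. If you want a condition with both arms abolished, use 10 µM SB-431542 and keep it separate from the selective treatment.

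3. Include a one-hour protein sample. Phospho-SMAD1/5 peaks around then and later returns to baseline unaided, so late samples cannot tell you whether inhibition succeeded.

4. Check the transcriptional anchors. Under the combination, expect ID1 and ID3 induction to fall steeply and induction of the SMAD3 target JUNB to continue.

5. Feed the measured phosphoprotein levels into the model. Treat LDN-193189 alone as partial inhibition, and use the observed phospho-SMAD2 for the combination, since SB-431542 is only relatively selective.

6. Represent the remainder as an empirical term. It might come from TGFBR1 inefficiently phosphorylating SMAD1/5 recruited by inhibited ACVR1, or from incomplete inhibition of activated ACVR1. The two-drug treatment works in either case.

Fit each gene's SMAD1/5-independent response to the combination data, then estimate the SMAD1/5 contribution from the uninhibited time courses.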